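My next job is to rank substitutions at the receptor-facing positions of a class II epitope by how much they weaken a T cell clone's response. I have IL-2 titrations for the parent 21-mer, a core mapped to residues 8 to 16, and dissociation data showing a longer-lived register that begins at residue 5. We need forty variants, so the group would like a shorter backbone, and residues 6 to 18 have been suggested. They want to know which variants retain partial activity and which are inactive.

Build the panel on a backbone starting at residue 4, with residues 4 to 7 left native. That is my recommendation because our P1 is residue 8, and the default start is n − 4.

Starting at 6, or P-2, keeps the conserved backbone hydrogen bonds, but the two residues before it can contribute severalfold to potency and raise the maximal response. On a weakened backbone, partly active variants could drop below detection, and I would wrongly call them inactive. Glycine padding would only partly repair that.

The other register's P1, residue 5, stays in. Slow dissociation alone does not establish competition, and if our register's rate was measured with trimmed flanks, its stability may be understated. I would remove that anchor only if doing so improved activity or we needed a single register. Had it preceded residue 4, it would already be gone, with no reason to cut further.

Before ordering forty peptides, I will check the backbone.

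1. I will keep the core native, since stronger anchors can improve binding while damaging recognition.
2. I will compare the parent with peptides starting at 4, 5 and 6, all ending at 21 with identical terminal chemistry. Shortening the other end needs its own test.
3. I will include the peptide starting at 4 with glycines at 4 and 5, to separate length from side-chain effects.
4. I will titrate them together and fit response = baseline + (maximum − baseline) × dose / (EC50 + dose).
5. I will accept a shorter backbone only if both EC50 and maximum hold across repeated experiments. If disrupting the other register improves activity, I will suspect competition.

The P-4 default rests mainly on one epitope and one allele, with P-3 and P-4 not tested separately, so ours may tolerate less. Once the backbone passes, I can rank each variant against its unsubstituted version.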